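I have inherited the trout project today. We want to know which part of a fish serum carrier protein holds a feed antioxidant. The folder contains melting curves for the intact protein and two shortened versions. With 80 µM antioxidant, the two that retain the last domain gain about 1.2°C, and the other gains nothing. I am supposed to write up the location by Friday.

A protein melts later whenever an additive favors its folded state, and loose contact with an oily surface can be enough. If the last domain supplies that surface, plain detergent might reproduce this whole folder. More replicates or a dose trend would not tell me otherwise.

So I need CHAPS at 80 µM on all three constructs, beside antioxidant, vehicle, and a known ligand, with solvent held constant. I will subtract each construct's vehicle value and compare patterns. I cannot borrow a background figure, because experience elsewhere is inconsistent and detergents sometimes destabilize proteins. Anyone repeating this should check direction and size afresh.

Then I will book surface plasmon resonance and run twofold dilutions from around 200 µM, if it dissolves. For one site, I need a plateau no higher than the immobilized protein signal times the antioxidant-to-protein molecular weight ratio. Without saturation, I will not name a site. If CHAPS also matches, Friday's report will describe a domain-dependent interaction with no evidence of a specific site at these concentrations.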